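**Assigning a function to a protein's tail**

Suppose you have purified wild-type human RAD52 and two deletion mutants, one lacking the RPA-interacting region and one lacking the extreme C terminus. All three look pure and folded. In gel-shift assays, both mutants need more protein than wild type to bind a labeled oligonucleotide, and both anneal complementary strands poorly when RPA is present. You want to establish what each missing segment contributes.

First establish that you are comparing the same kind of assembly. Recombinant RAD52 can form open rings of ten or fewer subunits and closed rings of eleven. They match by SDS-PAGE, intact mass and circular dichroism, and gel filtration does not reliably resolve them. Closed rings can bind ssDNA roughly ten times more weakly, anneal less well and fail to be stimulated by RPA. Both deletions can favor closure.

For independent forms, trace DNA and an open fraction f,

1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed).

Lowering f can therefore weaken binding severalfold while leaving each open ring fully active. The evidence is limited and varies between laboratories, with closed rings sometimes the only form, so examine every preparation.

1. Apply it to a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant. Elute with a 0.2–0.6 M NaCl gradient, expecting open rings first.
2. Assign peaks by electron microscopy class averages, because deletions and tags alter charge. Mass photometry cannot make this assignment.
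3. Only when both forms occur, fit two Gaussians with heights A and widths σ. Report f = A₁σ₁/(A₁σ₁ + A₂σ₂) as a phenotype.
4. To collect the forms, hold the salt at the first peak, near 0.28 M for untagged wild type, for five column volumes, then resume. Gel-filter the pools separately and rerun them after storage.
5. Compare open with open at equal ring concentrations, counting ten subunits per ring, or eleven when comparing closed pools. These concentrations are nominal, since smaller species can predominate at 10 nM protein.
6. Measure annealing in magnesium-containing buffer, with and without RPA. Use strands near 70 nucleotides, because 40-mers show no stimulation. Begin with about 0.3 nM strands and RPA, and titrate from below one ring per strand, since excess RAD52 inhibits.

A defect that disappears implicates the segment in ring opening. One that persists suggests an additional role and calls for a direct binding test. A segment can do both. Closed rings may be an overexpression artifact, so a shifted ratio does not establish a cellular function.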